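Equal stain totals might persuade a hurried microbiologist that a treatment leaves biofilm unchanged. However, each total includes both a ring at the liquid surface and a layer on the well floor. When an empty plasmid enlarges the ring, extra growth on the floor can disappear into the sum.

A weak editing signal can mislead in the same way. Plasmid injected into zebrafish embryos is probably edited mainly in nuclei, while copies elsewhere remain intact. Extracting everything together makes good Cas9 guides look poor. Each readout is dominated by material that did not respond.

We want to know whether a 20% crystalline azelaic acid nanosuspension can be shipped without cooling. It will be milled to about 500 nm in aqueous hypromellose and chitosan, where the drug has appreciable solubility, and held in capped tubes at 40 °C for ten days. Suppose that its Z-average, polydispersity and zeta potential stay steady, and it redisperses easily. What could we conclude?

The size result again lets the bulk of a sample speak for all of it, so a change in a small fraction may vanish.

- Surviving nanoparticles correspond to the ring and the unedited plasmid.
- Needles correspond to the floor layer and the edited copies.
- The Z-average corresponds to the pooled readout, except that needles probably also settle or escape sampling.

We could thus endorse shipping conditions that cause recrystallisation. Zeta potential and redispersion offer no protection, as they concern aggregation and caking.

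We could report only that mean size changed little and crystal growth was not assessed. A stability claim needs microscopy, particularly since finely milled azelaic acid is prone to needles in warm storage. Check undiluted material at 200× and 500× before heating, and again afterwards beside a room-temperature control. Needles over 2 µm fail the batch, whatever the other tests say.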